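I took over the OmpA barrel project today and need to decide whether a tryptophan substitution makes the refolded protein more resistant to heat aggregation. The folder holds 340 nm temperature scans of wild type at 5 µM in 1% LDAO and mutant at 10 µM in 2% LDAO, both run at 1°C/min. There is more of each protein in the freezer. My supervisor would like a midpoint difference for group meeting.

A quick subtraction would credit the mutation with whatever the doubled concentrations did. The ratios match, but raising both components can raise the midpoint. Apparently the extra detergent more than offsets the extra protein, even when micelles are already in large excess. That pattern rests on one barrel variant in LDAO, so I need to measure its direction and size for ours.

1. I will record both concentrations and their molar ratio for every sample. Since 1% LDAO is about 43 mM, both existing samples are near 8,600:1.

2. I will make two wild-type series, which is the essential step. One holds LDAO at 2% with 2, 5 and 10 µM protein. The other holds the ratio, with 2.5, 5, 10 and 20 µM protein in 0.5, 1, 2 and 4% LDAO. Midpoints may drop along the first and rise along the second, so neither can replace the other.

3. Before heating, I will check folding by circular dichroism and look for oligomers. Low detergent can alter structure even at a matched ratio.

4. I will scan both series at 0.5, 1, 2 and 5°C/min, reading 340 nm against detergent-matched blanks. Faster ramps should push midpoints upward.

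5. I will fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], with baseline A0, amplitude ΔA, apparent midpoint Tm and width w. A trace without a transition gets no midpoint.

6. From plots of Tm against concentration and rate, I will choose a dilute, well-folded condition with complete transitions and linear trends, probably 5 µM, 1% and 1°C/min. Both proteins must use exactly those settings, since even a linear trend shifts the answer.

7. I will repeat with independent refoldings and run parallel circular dichroism melts at 215 nm. Scattering midpoints may lie several degrees lower, so I will report them separately. Neither gives equilibrium stability if aggregation is irreversible.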